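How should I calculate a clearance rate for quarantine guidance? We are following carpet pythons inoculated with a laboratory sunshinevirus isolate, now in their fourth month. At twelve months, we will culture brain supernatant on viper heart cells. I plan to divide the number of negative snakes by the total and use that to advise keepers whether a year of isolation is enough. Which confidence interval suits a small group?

A Wilson interval is fine, but fix the numerator first. A year into infection, carpet python brain gives no virus in routine culture despite being the most consistent site of lesions. Your calculation could suggest complete clearance in a group that is still infected, and keepers would release carriers.

Use liver and kidney for the final cultures, either pooled or apart, since they often give an isolate. Meanwhile, take oral-cloacal swabs weekly into 3 mL of sterile phosphate-buffered saline, measure them by qPCR, and culture the high-load fluids after 0.45 µm filtration. These are known to yield virus up to about month eight. An early isolate shows infection on that date only, so continue swab qPCR to the end.

Then calculate the number of snakes culture-positive at twelve months divided by the number examined, and put your interval on that. Even liver and kidney miss infections, so the remainder cannot be counted as cleared. Report the figure as minimum persistence, and advise against releasing snakes on elapsed time or negative culture alone.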